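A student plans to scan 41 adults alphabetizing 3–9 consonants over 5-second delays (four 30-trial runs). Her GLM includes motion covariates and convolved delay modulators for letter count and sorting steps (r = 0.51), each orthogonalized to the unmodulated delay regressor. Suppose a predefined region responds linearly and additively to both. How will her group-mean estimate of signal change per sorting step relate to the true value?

I'll start with what a patch of cortex in this region goes through. Letters arrive, it holds and reorders them for five seconds, and its activity rises by one amount per letter and another per sorting step. Blood flow follows several seconds later, still reporting that work after the delay has ended. Convolution accounts for the lag, and the region is stipulated to add the two demands linearly, so the measured signal should carry the quantity she wants.

My first worry is that the tissue tends to meet long arrays and heavy sorting together. Can the model tell which it is responding to? At r = 0.51, the regressors share only about 26% of their variance, so there are plenty of trials with equal length but different sorting demands. The variance inflation factor is 1/(1 − 0.26), or about 1.35, making the within-person standard error roughly 16% larger than with uncorrelated regressors. I'd become concerned at a correlation nearer 0.9, and even that would cost precision without creating bias. With 120 trials in each of 41 people, this penalty is modest.

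Next I wonder whether orthogonalization hands some of the sorting response to another regressor. Orthogonalizing each modulator to the unmodulated delay regressor is essentially mean-centring. It changes the meaning of the delay coefficient while leaving both slopes intact. If sorting were also orthogonalized to letter count, the letter coefficient would absorb their shared effect, but that isn't her model, and even then the sorting slope would be unchanged.

I therefore expect her group mean to be an approximately unbiased estimate of the true signal change per sorting step, holding letter count constant. It will scatter around the true value with slightly wider uncertainty because of the correlation, without systematic inflation or shrinkage. She can fit the model as planned, keeping the modulator in units of steps.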